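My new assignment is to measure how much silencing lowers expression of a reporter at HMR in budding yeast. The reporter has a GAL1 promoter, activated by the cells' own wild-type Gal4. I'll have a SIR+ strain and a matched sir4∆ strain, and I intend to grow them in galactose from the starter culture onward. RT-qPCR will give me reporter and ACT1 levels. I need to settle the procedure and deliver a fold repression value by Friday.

Galactose, HMR and a sir4∆ comparison remind me of a case where the growth schedule matters enormously. When abundant T7 polymerase transcribes a T7 promoter at HMR, repression is about 200-fold two hours after induction and only about 2.5-fold in continuous galactose. The cause is unknown. For that system I would pre-grow in raffinose and sample early.

But what drives my reporter? It's a GAL1 promoter with wild-type Gal4. At HMR, that combination is unrepressed during the first hour and only about twofold repressed later. There is no strong early block for my cultures to conceal. An induction series would add work without changing the conclusion, so the simple plan stands.

I'll start both strains in the same galactose medium, dilute them into fresh medium, and grow them side by side at the same temperature. I'll use independent cultures of each so that I can see the scatter around a modest difference. I'll harvest them while they're actively growing, at matching density.

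Then I'll extract total RNA, remove genomic DNA, and reverse-transcribe with random primers. I'll run qPCR for the reporter and ACT1, including reactions without reverse transcriptase to reveal leftover DNA. My reporter primers must not also amplify the native GAL1 transcript. There's no foreign polymerase here, so I have none to blot for or leave out as a control.

For each culture I'll divide reporter by ACT1. Then I'll divide the sir4∆ value by the SIR+ value to get fold repression. I expect something near twofold, and if that's what I see, I'll read it as weak silencing of this promoter. I won't extend that conclusion to other promoters at HMR.

Friday's report will name the promoter, activator and growth condition alongside the ratio. I'm going ahead with continuous galactose.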